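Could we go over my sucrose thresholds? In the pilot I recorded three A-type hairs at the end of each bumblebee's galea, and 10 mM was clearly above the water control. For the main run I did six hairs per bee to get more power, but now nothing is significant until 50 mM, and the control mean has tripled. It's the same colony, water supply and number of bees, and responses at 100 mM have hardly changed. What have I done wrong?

Probably nothing, except that the three added hairs may be a different kind. In B. terrestris at least, hairs 4 to 6 from the tip tend to fire more to water than hairs 1 to 3. That would raise the control mean and bury a small 10 mM response, while barely affecting 100 mM, where sugar firing dominates and water responses tend to be suppressed. If the original hairs are unchanged, a tripled mean implies the new ones give about five times their water count.

Reanalyse the main run using only the original three positions, then plot raw water counts by position. If the high blanks belong to the added hairs, 10 mM should separate again. In that case, take the threshold from hairs 1 to 3 in every bee and show the others separately. Subtracting water or fitting an additive position term won't rescue the pooled curve, because that background can shrink as sugar rises. Nor will spike sorting, since the water spikes look like the main sugar neuron's.

If high blanks follow recording order instead, suspect sugar carryover or evaporation during the longer session. Rinse after strong sucrose, rest hairs for three minutes and refresh the pipette tip before each contact. If all positions are high from the first contact, remake the control in clean glassware and check your spike detection settings.

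If you didn't log positions, map all six hairs on two or three bees with repeated water contacts and 10 mM, varying which hair goes first. Keep bee as your replicate, since extra bees usually buy more power than extra hairs.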